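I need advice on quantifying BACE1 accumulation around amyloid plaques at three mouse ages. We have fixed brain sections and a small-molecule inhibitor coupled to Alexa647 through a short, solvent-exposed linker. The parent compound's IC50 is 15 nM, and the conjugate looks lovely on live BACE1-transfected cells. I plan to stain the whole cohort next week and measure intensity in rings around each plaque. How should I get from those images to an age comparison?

Your potency figure belongs to the parent compound, and your only evidence for the Alexa647 conjugate comes from live overexpressing cells. Neither shows that it will bind endogenous BACE1 in fixed brain. A dye this large is part of the ligand despite the exposed linker. Alexa647 versions can be more than a hundred times less potent than rhodamine versions, staining live transfectants while missing the enzyme in sections. Your rings could then measure only autofluorescence, which itself changes with age.

1. Hold the cohort and make the Alexa488 conjugate. Alexa568 is an alternative, although it may give less tissue contrast. This preference has a slim evidence base, so verify it with your compound.

2. Run the parent and both conjugates in one inhibition assay, including probe-only wells. Confirm binding independently, for example by fluorescence correlation spectroscopy with and without enzyme.

3. Estimate occupancy as c/(c + Kd), with c the free probe concentration and IC50 as a rough stand-in for Kd. At 100 nM, a probe with a Kd of a few nanomolar nearly fills the sites, whereas one at several hundred leaves most empty before washing.

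4. Stain fixed and unfixed transfectants with 100 to 300 nM for 15 minutes at room temperature. Buffer at pH 7.4 is fine. If only unfixed cells stain, labeling before fixation may help, but that would require fresh material.

5. Titrate on spare sections processed exactly like the cohort. Signal should disappear in knockout brain and after preincubation with about 2 µM unlabeled inhibitor.

6. Stain the cohort with the probe that passes, mixing ages within batches and keeping imaging settings constant. Put the plaque marker in a separate channel.

7. For each ring distance, subtract the corresponding intensity from an adjacent, inhibitor-blocked section. Average plaques within each mouse, and compare ages with the mouse as the unit of analysis.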